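It is easy to count every glowing cell in a root as expressing its reporter. Yet some mCherry intended for the endoplasmic reticulum stays loose and enters adjacent cells, where it lights the nucleus and cytoplasm. Wherever products pass between cells, weak staining needs independent evidence of who made it.

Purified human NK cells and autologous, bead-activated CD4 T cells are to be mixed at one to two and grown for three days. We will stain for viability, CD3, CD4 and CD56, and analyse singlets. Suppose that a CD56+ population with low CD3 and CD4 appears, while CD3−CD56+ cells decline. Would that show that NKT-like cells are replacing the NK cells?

A new cell type is being inferred from faint staining beside an abundant source, just where acquired material would imitate production. The T cells match the expressing root cells, and the dim population may be their receiving neighbours. One group of NK cells, shifted across a boundary, would explain both the rise and the decline. The root's intracellular pattern has no equivalent on a flow plot, so ancestry must be recorded another way.

Replacement would not be shown, because NK cells take up CD3 from activated CD4 T cells and can become CD4-dim. Some activated T cells express CD56, so that marker cannot decide. Load the NK cells with CFSE before mixing, keep T-only wells, and add NKp46 and CD16 to the panel. Count dye-positive singlets with NK markers as NK cells, even when their CD3 and CD4 are dim.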